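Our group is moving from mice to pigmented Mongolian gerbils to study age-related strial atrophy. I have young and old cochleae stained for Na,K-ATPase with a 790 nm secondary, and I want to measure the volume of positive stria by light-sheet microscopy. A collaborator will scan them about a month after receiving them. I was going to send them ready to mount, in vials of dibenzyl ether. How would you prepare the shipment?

I would clear and ship them in ethyl cinnamate. In mouse cochleae, more than a week or two in dibenzyl ether makes the stria light up without specific labelling, at 647 nm and most consistently at 790 nm. Your fluorophore could arrive in perfect condition while unstained stria passes the threshold, disguising atrophy. Subtracting adjacent tissue would miss this, because the glow is local.

After trimming and agarose embedding, run the samples through 20, 40, 60, 80 and 100% ethanol, then fresh absolute ethanol overnight. Mice need an hour per step, and your larger cochleae may need longer. Transfer straight to ethyl cinnamate for at least a night. Keep them dark at room temperature, avoid shakers, and cushion the vials, as the organ of Corti tears easily.

Confirm beforehand that staining shows through the extra residual pigment. Otherwise, have your collaborator do the ether clearing and scan within that week.

None of this timing is established for gerbils. Image no-primary specimens weekly over a month, and treat any strial brightening as your deadline.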